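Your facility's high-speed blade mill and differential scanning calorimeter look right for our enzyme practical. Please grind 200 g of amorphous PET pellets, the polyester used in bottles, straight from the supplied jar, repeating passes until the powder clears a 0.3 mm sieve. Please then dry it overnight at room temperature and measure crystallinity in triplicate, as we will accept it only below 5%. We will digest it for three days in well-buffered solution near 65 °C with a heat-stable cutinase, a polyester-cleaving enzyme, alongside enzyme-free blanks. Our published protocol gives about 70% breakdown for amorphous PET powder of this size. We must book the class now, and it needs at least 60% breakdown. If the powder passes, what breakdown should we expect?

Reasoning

The 70% figure depends on the PET staying amorphous for three days, whereas our calorimeter would certify only how it starts. Cutinase attacks mobile, disordered chains and barely touches crystals. Water lowers the glass transition of PET from roughly 75 °C to around 60 to 65 °C, so your incubation frees the chains both to be digested and to crystallize. The yield depends on which happens faster.

Grinding can change that race. Amorphous PET powder is commonly made by milling material that is cold and brittle. Pellets straight from the jar are tough, and repeated passes through a fast blade mill will heat, stretch and tear them. If that produces substantial crystallinity, your 5% limit will catch it. However, it can also leave aligned chains and tiny nuclei that contribute little measured crystallinity while removing the slow first step of crystallization. Such powder could pass, then crystallize within hours in warm buffer. Digestion slows sharply at around 20% crystallinity, so extra time would recover little, and your blanks would only confirm the problem afterwards.

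The other differences seem minor. The sieve matches your published size, and torn surfaces should, if anything, speed the initial attack. Overnight drying is far below the glass transition and cannot cause appreciable crystallization, although it will not relax the stretched chains either. Acid release and enzyme decay are covered by your buffer and heat-stable cutinase.

I would expect a brisk start followed by an early plateau, perhaps at 30 to 50%. That range is a rough judgement, but I think missing 60% is more likely than not, even with a passing result. Let us embrittle the pellets in liquid nitrogen and grind them in short, cold bursts, which should make 70% much more attainable. Then run one three-day digestion of that batch before teaching with it. Reserve the room now if you must, but promise the class 60% only once that trial has delivered it.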